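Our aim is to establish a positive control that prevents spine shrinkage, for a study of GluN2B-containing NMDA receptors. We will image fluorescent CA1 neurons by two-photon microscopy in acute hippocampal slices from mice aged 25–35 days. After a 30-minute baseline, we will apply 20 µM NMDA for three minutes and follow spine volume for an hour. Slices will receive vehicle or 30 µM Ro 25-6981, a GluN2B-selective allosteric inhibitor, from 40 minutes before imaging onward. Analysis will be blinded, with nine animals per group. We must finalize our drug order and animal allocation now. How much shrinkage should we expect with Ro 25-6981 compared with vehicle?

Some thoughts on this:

Ro 25-6981 can only serve as a positive control if it blocks the receptor action that shrinks spines. It binds between the GluN1 and GluN2B amino-terminal domains and reduces channel opening, while leaving agonist free to bind. Our two groups would therefore differ in ion flow, but both would have NMDA occupying the glutamate site. That matters because NMDA receptors can drive spine shrinkage through agonist binding without ion flow. The drug could suppress current, and even synaptic depression, while the structural signal carries on. An allosteric inhibitor might also disturb that signal, but we cannot assume so.

Could we simply be delivering too little drug? Inhibition develops slowly, but 40 minutes of pretreatment plus the baseline gives 70 minutes at a concentration far above its nanomolar potency, so poor access is unlikely. At this age CA1 also contains plenty of GluN2A-containing receptors, including less sensitive triheteromers. These offer another possible route to shrinkage, and raising the dose would only erode selectivity further.

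The long exposure might also change spine size before NMDA arrives, which would distort the comparison with vehicle. However, each spine is measured against its own baseline, and thirty minutes should reveal appreciable drift, so this needs no extra group. Blinding and nine animals per group are reasonable for detecting near-complete protection, but cannot help if the initiating signal survives. To remove that signal, we need to keep NMDA off its binding site, which a competitive antagonist does across subunits.

We should therefore expect about as much shrinkage with Ro 25-6981 as with vehicle. Partial protection is possible, but we are fairly confident that the risk of failure is too high for a positive control. We should order D-AP5 and allocate the nine positive-control animals to it, using 50 to 100 µM on the same schedule. Ro 25-6981 belongs in spare slices as an experimental treatment, where continued shrinkage would not rule out a role for GluN2B.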